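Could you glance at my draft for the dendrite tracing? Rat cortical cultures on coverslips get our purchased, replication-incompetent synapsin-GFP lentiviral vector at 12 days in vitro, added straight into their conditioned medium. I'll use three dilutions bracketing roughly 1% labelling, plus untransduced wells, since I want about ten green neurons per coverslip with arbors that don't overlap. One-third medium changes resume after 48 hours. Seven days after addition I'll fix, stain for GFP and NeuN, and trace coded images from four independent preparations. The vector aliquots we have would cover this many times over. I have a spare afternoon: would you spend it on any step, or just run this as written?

Two of your numbers need putting side by side. Ten green neurons at 1% labelling implies about a thousand neurons on the coverslip. You haven't given a plating density, but cortical cultures commonly carry tens of thousands. With 50,000 neurons, for example, 1% gives 500 green cells, and ten would require 0.02%. Unless your cultures are exceptionally sparse, three dilutions close to 1% could all be much too crowded.

The excess would matter for tracing. On a 12 mm coverslip, 500 labelled neurons would typically have a nearest labelled neighbour about a quarter of a millimetre away, while dendrites can extend a few hundred micrometres from each soma. Many arbors would overlap, with green axons running through them as well. You might still find isolated cells, but choosing them would favour small arbors, and coding the images would not remove that bias.

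The rest gives me little reason to tinker. Adding vector to conditioned medium and resuming partial feeds after 48 hours is gentle on the cultures. Seven days is a reasonable interval for synapsin-driven expression, and GFP staining should help reveal fine branches even in cells carrying a single copy. NeuN confirms identity, untransduced wells show background, and four preparations provide biological replication. Titrating the vector in a cell line would add little, since both promoter activity and transduction efficiency would differ from those in your neurons. Supply is no constraint either, as you probably need less vector than planned.

I would spend a little of the afternoon recalculating the dilutions. Estimate the surviving neurons per coverslip from your plating records or a few fields of an existing culture, and divide ten by that number. If it really comes out near 1%, run the draft unchanged. If it is far lower, as I expect, centre your three dilutions on that fraction, about fivefold apart, and run everything else as written.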